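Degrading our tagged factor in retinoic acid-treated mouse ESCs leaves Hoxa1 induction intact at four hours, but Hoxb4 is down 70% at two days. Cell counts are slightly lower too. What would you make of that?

My best bet is that the cells sense retinoic acid normally but then differentiate more slowly or less completely, making the Hoxb4 drop indirect. Two days leaves plenty of time for secondary effects. However, you're comparing different genes at different times, so a direct role remains open.

If differentiation is delayed, other markers should lag too, and Hoxb4 may catch up by day 3 or 4. The next possibility is a specific requirement for activating later Hox genes or sustaining their expression, in which case pluripotency exit should stay on schedule. Poor growth or survival comes last, since slightly lower counts are unlikely to explain a 70% drop in normalized expression by themselves.

The most informative experiment is to move the degradation window. Give retinoic acid for 48 hours, add degrader for only the last four to six, and measure Hoxb4 pre-mRNA with intronic primers, using DNase-treated RNA and a no-RT control. A rapid fall argues for a direct role in ongoing transcription. If nothing changes, compare adding degrader a day before retinoic acid and at 0, 12 and 24 hours, since the factor could be needed only to establish expression. Then hold the start fixed and vary washout to find when the requirement ends. Confirm depletion and recovery by western in each window.

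Alongside that, sample continuously depleted and vehicle cells at 4, 12, 24, 48 and 72 hours for Hoxa1, Hoxb1, Hoxb4, Cyp26a1, Nanog and Pou5f1. Include untagged cells with degrader to catch compound toxicity, and lower the dose if they suffer too. EdU and cleaved caspase-3 staining at 24 hours should explain the counts.

If the effect looks specific, or timing doesn't settle it, do CUT&RUN or ChIP against the tag. Binding at Hoxb4 or its enhancers plus a rapid transcriptional drop would make a good case for direct regulation. For now, you can say that the factor is dispensable for early Hoxa1 induction, provided it was gone before the retinoic acid went in. If you added them together, recheck Hoxa1 after pretreatment, since even a fast degrader may leave the factor time to act.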